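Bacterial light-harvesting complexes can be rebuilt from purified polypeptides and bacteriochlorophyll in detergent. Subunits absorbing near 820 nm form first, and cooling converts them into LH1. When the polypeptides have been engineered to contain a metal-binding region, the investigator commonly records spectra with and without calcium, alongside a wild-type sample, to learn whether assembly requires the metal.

Lower the buffer's ionic strength to about 0.02 M before making the comparison. A suitable choice is 50 mM Tris at pH 8.5, prepared from base and hydrochloride with no other salt. Adding just 50 mM NaCl can abolish detectable calcium-free assembly in a marginal construct, making a stimulus look like a requirement. Traditional phosphate buffer has a higher ionic strength still, about 0.12 M, and wild type gives false reassurance because it assembles well there. These limits are provisional, so establish each construct's tolerance by raising the salt in steps.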